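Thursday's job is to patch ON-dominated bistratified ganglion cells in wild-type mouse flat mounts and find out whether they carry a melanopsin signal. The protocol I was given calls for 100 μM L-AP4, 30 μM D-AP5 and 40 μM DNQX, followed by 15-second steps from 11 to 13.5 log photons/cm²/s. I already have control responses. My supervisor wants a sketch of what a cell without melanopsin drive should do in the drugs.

I should sketch a shallow hyperpolarization lasting the whole step, then recovery with a possible offset burst. This much DNQX can leave OFF bipolar cells partly driven, probably through GluK1 kainate receptors, so light still withdraws excitation. My nearly flat sketch belongs to an extra condition with the GluK1 antagonist ACET at 1 μM. Only there will I judge melanopsin, looking for slow depolarization that grows with intensity. Not every lab finds leakage, and population spike recordings could hide it, so I will compare my own voltage traces before and after ACET.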